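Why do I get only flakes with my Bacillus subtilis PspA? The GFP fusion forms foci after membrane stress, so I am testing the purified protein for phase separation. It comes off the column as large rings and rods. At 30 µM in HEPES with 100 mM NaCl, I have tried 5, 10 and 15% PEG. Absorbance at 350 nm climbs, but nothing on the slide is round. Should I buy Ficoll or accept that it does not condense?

Another crowder would still be acting on rings and rods. Regions that are flexible in a lone subunit can be folded and occupied in those structures, so your flakes leave open what the subunits can do.

Break up the assemblies first. Follow a urea titration by light scattering and circular dichroism, and use the smallest dose that dissociates them with the core still folded. Some helix loss is normal. If the core goes before the assemblies do, this route is closed.

Suppose you need 3 M. Prepare 60 µM protein in 4 M urea, then add an equal volume of 2 M urea, 20% PEG and 200 mM NaCl, with HEPES in both. Don't omit urea from the second solution, or you will fall to 2 M and the rings may return. Image after fifteen minutes beside your old condition and a urea-only sample.

The best cross-check is a mutant that cannot assemble, tested with no urea. If it gives droplets too, denaturation is an unlikely cause. These amounts come from a single protein, so trust your own titration. Even success won't prove that your foci are condensates.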